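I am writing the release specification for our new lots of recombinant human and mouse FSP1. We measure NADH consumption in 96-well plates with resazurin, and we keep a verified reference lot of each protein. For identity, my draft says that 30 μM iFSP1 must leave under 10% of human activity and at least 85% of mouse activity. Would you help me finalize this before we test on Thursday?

Your mouse limit would reject good lots. iFSP1 spares mouse FSP1 in cells but inhibits the purified protein in this assay (IC50 about 13 μM, versus 0.33 μM for human).

Titrate both references from 0.01 to 100 μM, solubility permitting. Add an identity well at the geometric mean of the fitted IC50 values, around 2 μM, expecting roughly 86% remaining for mouse and 14% for human. At 30 μM, provisionally allow 15–50% for mouse and at most 10% for human. These limits are unvalidated and only weakly indicate species, so set final ones from repeated reference runs.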